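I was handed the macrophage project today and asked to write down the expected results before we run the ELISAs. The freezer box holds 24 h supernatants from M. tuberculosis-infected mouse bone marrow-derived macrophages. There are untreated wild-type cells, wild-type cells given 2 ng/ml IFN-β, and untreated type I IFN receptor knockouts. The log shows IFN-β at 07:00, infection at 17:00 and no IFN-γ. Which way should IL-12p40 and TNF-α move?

The ten-hour gap catches my eye. With that lead I expect more p40 and somewhat more TNF-α, even though IL-10 should rise too. Reasoning from IL-10 to suppression would fit dosing near infection. The knockouts get their own prediction, which is less of all three. I'll divide each group by untreated infected wild-type values. The reversal has little replication behind it, so before claiming one I'll run ten-hour and simultaneous additions side by side, washed alike, and look for p40 ratios above and below one, respectively.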